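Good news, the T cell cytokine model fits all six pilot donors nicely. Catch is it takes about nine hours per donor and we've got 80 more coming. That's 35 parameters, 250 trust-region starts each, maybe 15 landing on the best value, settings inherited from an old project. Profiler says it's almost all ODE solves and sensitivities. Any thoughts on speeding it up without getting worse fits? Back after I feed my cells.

Cut the starts first. At a 6% hit rate, 75 random starts give a 99% chance of finding the best optimum, in under three hours. Better still, try the six pilot optima plus 40 random starts per donor, adding more whenever fewer than three agree on the best value or the fit looks poor.

Then check the inherited settings. A relative ODE tolerance of 1e-10 can often relax to 1e-7, and compiled code with an analytic Jacobian helps a lot. If trust-region steps are solved exactly with an approximate Hessian, try the two-dimensional subspace option, which may be less sensitive to Hessian errors. It doesn't always win, so compare hits per gradient evaluation from identical starts. At 35 parameters, I'd keep forward sensitivities. Starts and donors are independent, so spread them over any spare cores.

Before committing, refit each pilot donor using only the other five as warm starts, and confirm you get within about 0.1 log-likelihood units of its original best.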